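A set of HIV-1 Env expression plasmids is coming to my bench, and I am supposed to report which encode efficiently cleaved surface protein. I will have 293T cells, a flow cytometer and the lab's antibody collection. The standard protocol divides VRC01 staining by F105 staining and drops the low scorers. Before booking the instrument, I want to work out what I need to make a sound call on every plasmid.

The protocol is reasonable wherever VRC01 stains strongly. My difficulty will be any Env for which both signals sit near background, because that ratio is uninformative. On transfected 293T cells, JRCSF is well expressed and behaves as efficiently cleaved, yet VRC01 and b12 barely stain it even though both neutralize its pseudovirus. How often other isolates do this isn't established, so I want a route ready for dim samples.

First, I'll look at VRC01 staining itself before dividing anything. A weakly stained Env remains a candidate, and I won't call it poorly expressed on that evidence.

Second, and most important, I'll measure its expression with an antibody directed outside the CD4 binding site. Either 2G12 or PGT121 will serve, provided the isolate carries the epitope.

Third, I'll judge the cleavage-dependent antibody PGT151 against that marker, and then judge non-neutralizing antibodies such as F105 against it separately. Strong PGT151 with weak non-neutralizing binding supports cleavage. The evidence is indirect and the differences can be modest: blocking cleavage in JRCSF only halves PGT151 binding and roughly doubles non-neutralizing binding. I shouldn't expect an on-or-off answer.

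Fourth, I'll stain the candidate beside JRFL, which is cleaved and stains strongly, using VRC01, F105, PGT151 and 2G12. Much weaker VRC01 alongside matching 2G12, matching PGT151 and low F105 would suggest that the ratio is misleading me.

Fifth, if I confirm cleavage by immunoprecipitation, I'll include mock-transfected cells. With wild-type JRCSF, a 2G12 pull-down can show a nonspecific band near gp120, which I could mistake for the cleavage product.

So I'll reserve JRFL, PGT151 and both expression markers now. Bright Envs will be reported by the usual ratio, and dim ones by the two separate comparisons.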